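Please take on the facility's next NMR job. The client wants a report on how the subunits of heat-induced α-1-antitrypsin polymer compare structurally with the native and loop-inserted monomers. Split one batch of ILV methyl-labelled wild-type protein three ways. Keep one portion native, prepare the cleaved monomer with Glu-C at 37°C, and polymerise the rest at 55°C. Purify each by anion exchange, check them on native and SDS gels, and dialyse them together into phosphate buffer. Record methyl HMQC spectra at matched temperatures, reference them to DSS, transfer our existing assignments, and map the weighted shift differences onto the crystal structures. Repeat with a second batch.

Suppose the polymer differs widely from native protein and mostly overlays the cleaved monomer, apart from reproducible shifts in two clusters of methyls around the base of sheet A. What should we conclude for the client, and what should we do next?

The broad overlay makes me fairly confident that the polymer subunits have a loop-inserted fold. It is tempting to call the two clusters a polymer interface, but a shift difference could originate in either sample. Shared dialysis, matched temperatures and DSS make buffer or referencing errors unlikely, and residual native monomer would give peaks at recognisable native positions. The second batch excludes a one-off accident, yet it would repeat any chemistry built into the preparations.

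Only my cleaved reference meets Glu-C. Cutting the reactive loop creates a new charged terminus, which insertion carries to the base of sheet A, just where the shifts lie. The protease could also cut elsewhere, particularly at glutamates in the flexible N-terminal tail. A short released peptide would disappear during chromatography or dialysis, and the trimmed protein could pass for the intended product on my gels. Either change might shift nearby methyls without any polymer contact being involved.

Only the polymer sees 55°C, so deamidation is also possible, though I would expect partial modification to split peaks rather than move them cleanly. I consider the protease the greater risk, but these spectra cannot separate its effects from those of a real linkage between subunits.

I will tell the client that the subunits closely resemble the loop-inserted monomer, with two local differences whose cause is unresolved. Resolving them depends on exactly where my reference is cut, and whether that leaves the structure it is meant to represent. The loop runs Glu354, Ala355, Ile356, Pro357 and Met358 before the usual cleavage point. Glu-C should cut after Glu354, leaving the inserted strand four residues short at the base of sheet A. A fully inserted polymer would differ just there, so the reference is the likelier source of both clusters.

The direct test is a monomer cut after Met358. Chymotrypsin can cleave after methionine, though I should allow for a low yield because antitrypsin will trap it in covalent complex. I will digest labelled native protein with antitrypsin in excess, isolate the free cleaved form by anion exchange, and confirm both references' ends by intact mass, which also checks for tail trimming.

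I will then record a matched HMQC. Shifts that vanish against the new reference belong to the Glu-C preparation, and only those that persist will be reported as possible polymer features.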